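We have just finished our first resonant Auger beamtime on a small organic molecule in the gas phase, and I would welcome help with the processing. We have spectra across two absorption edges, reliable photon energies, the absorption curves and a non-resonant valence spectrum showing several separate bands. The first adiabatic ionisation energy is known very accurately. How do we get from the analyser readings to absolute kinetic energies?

The decision that matters most is the reference band. Choose the one whose envelope changes least on resonance, even if another is sharper and better known.

Nuclear motion during the core-hole lifetime redistributes vibrational intensity, and exciting equivalent atoms can activate new modes by breaking symmetry. The first origin keeps its energy but may become impossible to pick out. Neither edge alignment nor fitting with the direct spacings reliably recovers it. Mistaking a higher level for it makes kinetic energies too high, typically by one to a few tenths of an eV.

1. Calibrate the non-resonant spectrum with your adiabatic value, which is appropriate there.
2. At every photon energy, overlay each isolated participator (one-hole) band on its non-resonant counterpart. Match the resolution and let height and offset vary.
3. Select the least changed band with a recognisable peak. Confirm that it stays measurable, because bands fade when their orbital has little density on the excited atom.
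4. Read that peak's binding energy, BE_ref, from the direct spectrum. Use an adiabatic value for a maximum only if they coincide.
5. Measure its position, KE_ref, in each resonant spectrum, and add Δ = (hν − BE_ref) − KE_ref to the whole axis.
6. Plot Δ against photon energy for fixed analyser settings. If it tracks absorption, the reference may be moving.
7. Check that the distorted band has no signal below its adiabatic binding energy beyond broadening and hot bands.
8. Include the precision of BE_ref and remaining shape changes in your uncertainty.

Support for this approach is qualitative and narrow, so make the comparison yourself at both edges and for each new molecule. An origin that stays clearly identifiable is still valid. If no band is stable, use a calibrant gas or off-resonance spectra recorded with identical analyser settings.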